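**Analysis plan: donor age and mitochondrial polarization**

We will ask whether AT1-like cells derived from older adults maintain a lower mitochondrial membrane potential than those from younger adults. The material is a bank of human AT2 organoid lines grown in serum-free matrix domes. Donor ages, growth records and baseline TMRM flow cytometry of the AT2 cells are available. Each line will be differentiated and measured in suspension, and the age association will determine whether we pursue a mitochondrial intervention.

The critical detail is that TMRM must be read in living cells released from adult organoids. Withdrawing Wnt activators and growth factors during LATS inhibition gives strong markers, but can leave these organoids compact, vacuolated and hard to dissociate intact. Injury lowers membrane potential, so differences in harvest damage could masquerade as aging. AGER induction does not require withdrawal, and we will keep the medium complete.

**Culture.** After about ten days of expansion, we will add a LATS inhibitor while retaining CHIR99021, growth factors and the usual inhibitors. TRULI at 10 µM is a borrowed starting dose. Treatment will last seven days, with feeding every two to three days. Darker, denser organoids and some attachment are expected.

**Harvest.** Domes will be broken up in about 1 mL of TrypLE per well of a six-well plate and incubated at 37°C. We will pipette and inspect every four minutes until most cells are single, allowing up to thirty minutes. We will quench with 10 mL of cold wash medium, spin at 400 × g for five minutes, and wash again if matrix remains. Cells will be rewarmed before dye loading.

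**Validation.** The health advantage rests on morphology, growth and handling, without a quantified viability gain. We will therefore choose dose and digestion time by live AGER-positive singlets per spare dome. Suspensions will be compared with intact organoids stained for AGER and SFTPC to detect lost cells or epitopes. An uncoupler must clearly reduce TMRM signal. The approach was established with heregulin-1 in place of EGF, so other formulations will need a pilot.

**Analysis.** Because AT2 cells persist, we will gate live AGER-positive singlets. Each donor's median TMRM signal, minus its uncoupled value, will be regressed on age, with digestion time and yield reported alongside. Conclusions will apply to largely transitional AT1-like cells and will not be extended to mature AT1 cells.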